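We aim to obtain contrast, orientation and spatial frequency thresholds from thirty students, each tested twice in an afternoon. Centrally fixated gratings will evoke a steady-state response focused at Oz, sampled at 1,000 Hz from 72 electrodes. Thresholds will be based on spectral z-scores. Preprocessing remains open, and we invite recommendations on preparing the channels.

What matters is that your outcome is a ratio, and its signal is more localized than much of its noise. Under those conditions, subtracting the immediate surroundings can shrink the denominator faster than the numerator.

Defaulting to the whole-head average would give handsome amplitudes at Oz but leave the shared posterior activity underneath. Weak responses would be missed, and students would seem less consistent than they are.

I recommend a small occipital reference, which can raise z-scores and improve contrast and orientation reliability. Don't promise that reliability gain for spatial frequency. Repair bad channels first, since each weighs heavily in a small cluster, and check the peak on an average-referenced map. Subtract the mean of Oz, O1, O2, POz and Iz, then select the electrode with the highest mean z across the more visible steps. Never pool those five waveforms, because they now sum to zero.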